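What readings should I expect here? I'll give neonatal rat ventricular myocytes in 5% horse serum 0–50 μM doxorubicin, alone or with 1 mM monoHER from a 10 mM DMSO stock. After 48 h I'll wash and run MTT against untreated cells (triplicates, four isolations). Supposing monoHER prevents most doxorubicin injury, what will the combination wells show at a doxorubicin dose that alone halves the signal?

The expected reading depends on everything that goes into the combination wells, including the solvent. Reaching 1 mM monoHER from a 10 mM stock is a tenfold dilution, so those wells will contain 10% DMSO, about 1.4 M. Myocytes generally tolerate 0.1–0.5%, but you would be at twenty times the top of that range for 48 hours. That should cause severe membrane and mitochondrial injury, with much of the monolayer dying or detaching and then being lost in the wash. Neither 5% serum nor protection against doxorubicin is likely to prevent it. Your untreated and doxorubicin-only wells receive no such insult, so the damage would appear to come from monoHER.

A smaller concern is that flavonoids can reduce MTT directly and mimic survival. Your wash should remove most of the compound, so I wouldn't expect the residue to make up for the lost cells. A cell-free monoHER well taken through the same wash will check for simple carryover.

As written, expect the combination wells to read well below the 50% given by doxorubicin alone, probably near background (roughly 0–20% of untreated), even if monoHER is protective. MonoHER wells without doxorubicin should be similarly low. A matched 10% vehicle control would reveal the cause but leave too few healthy cells to measure protection. Instead, use a 200 mM stock, if it dissolves fully, to give 0.5% DMSO, or prepare monoHER in an aqueous vehicle and check its final pH and solubility in medium. Match the vehicle in every well and include monoHER alone. With that change, preventing most of the injury should give roughly 80–95% of the vehicle control.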